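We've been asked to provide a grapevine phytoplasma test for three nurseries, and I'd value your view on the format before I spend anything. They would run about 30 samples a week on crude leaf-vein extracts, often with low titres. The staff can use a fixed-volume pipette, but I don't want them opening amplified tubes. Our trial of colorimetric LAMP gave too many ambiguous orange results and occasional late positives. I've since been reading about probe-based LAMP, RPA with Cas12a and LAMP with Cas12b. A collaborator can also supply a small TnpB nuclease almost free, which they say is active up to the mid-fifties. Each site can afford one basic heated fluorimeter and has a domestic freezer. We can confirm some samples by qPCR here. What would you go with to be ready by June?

I'd go with probe-based LAMP. It stays sealed, removes colour judgement and should reject most nonspecific late amplification, with the least development before June.

- Adapt published primers for your phytoplasma group, adding a loop probe and a plant control. Start at 63 to 65 °C for 40 minutes.
- Buy two-channel fluorimeters and supply frozen single-use strips monthly, with positive and negative controls.
- Compare 1:10 and 1:50 extract dilutions to limit inhibition.
- Set the cutoff against qPCR, then confirm all positives and a tenth of negatives initially.

If weak positives are missed, add a quick DNA cleanup. LAMP/Cas12b is my fallback if false positives persist. RPA/Cas12a is harder to keep sensitive in one tube, and TnpB needs too much development. Its mid-fifties limit may not hold in a LAMP mix, so any later trial should scan down to the mid-forties, judging by reporter signal.

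June titres are often low, so validate on stored positives and retest important negatives in late summer.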